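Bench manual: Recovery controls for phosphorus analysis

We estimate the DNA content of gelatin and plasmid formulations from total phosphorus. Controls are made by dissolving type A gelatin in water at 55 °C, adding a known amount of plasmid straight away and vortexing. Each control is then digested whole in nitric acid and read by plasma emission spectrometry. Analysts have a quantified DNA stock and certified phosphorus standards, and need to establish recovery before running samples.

Prepare these controls hot, as written. Mixing temperature matters when gelatin and plasmid must assemble into small, uniform particles. For that purpose, the gelatin is cooled to about 37 °C first, since mixing at 55 °C makes larger, more variable complexes. Here the entire mixture is digested, so particle size cannot affect the answer.

1. Dissolve the gelatin at 55 °C and dispense it warm into the digestion vessel, because a fully dissolved solution pipettes reproducibly.
2. Add the measured plasmid and mix immediately. Cooling would not change the amount of phosphorus present.
3. Prepare a blank containing the same amount of gelatin, because gelatin can contribute phosphorus of its own.
4. Digest the full contents of each vessel under the laboratory's approved procedure. This destroys any complexes and avoids subsampling a suspension.
5. Read the digests against standards of matching acid strength, since acidity affects the signal.
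6. Calculate percentage recovery as 100 × (control phosphorus − blank phosphorus) / phosphorus added as DNA, and apply the usual acceptance limits to detect losses or contamination.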